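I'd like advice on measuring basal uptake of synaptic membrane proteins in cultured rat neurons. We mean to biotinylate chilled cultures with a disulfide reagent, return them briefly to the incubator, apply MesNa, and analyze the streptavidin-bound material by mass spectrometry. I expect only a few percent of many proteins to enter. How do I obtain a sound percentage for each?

Reserve sister cultures to be labeled and stripped without leaving the cold. MesNa leaves some surface biotin behind, and with uptake as low as yours, a residual of a few percent would roughly double the apparent result. Some labs see far less than others, so measure yours before committing many neurons. Don't judge by confocal images, where 2% barely shows.

After removing unlabeled background, express both cold and warmed stripped signals relative to cold, unstripped cultures. Their difference estimates uptake.

If the cold value is appreciable beside that difference, treat intact neurons after stripping and quenching with 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA, for 30 minutes at 0–4 °C. Wash extensively to protect the internal biotin, and use reductant-free lysis buffer.

This conceals surface label in HeLa cells. You'll need to test neurons, and its persistence through a pull-down hasn't been established. Keep the step if cold background shrinks and net uptake holds. Whichever way that goes, subtract the identically treated cold cultures' peptide areas before calculating percentages, and set aside proteins near background.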